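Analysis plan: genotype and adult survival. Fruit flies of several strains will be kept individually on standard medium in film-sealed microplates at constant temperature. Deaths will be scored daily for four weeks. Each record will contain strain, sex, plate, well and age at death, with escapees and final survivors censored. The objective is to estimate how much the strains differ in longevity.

The primary comparison requires that all strains receive fresh 96-well plates every 2–3 days. Weekly replacement supplies enough food but lets condensation accumulate, which appears to kill susceptible strains and can imitate faster ageing. Larger wells will not be substituted, because they do not help and may reduce late survival.

Before comparing strains, we will calculate, for each day since transfer, deaths divided by flies alive at that day's start. Rates that repeatedly climb and then drop after replacement will flag a housing problem. Because water's role is unproven, we will also record droplets and wet carcasses.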